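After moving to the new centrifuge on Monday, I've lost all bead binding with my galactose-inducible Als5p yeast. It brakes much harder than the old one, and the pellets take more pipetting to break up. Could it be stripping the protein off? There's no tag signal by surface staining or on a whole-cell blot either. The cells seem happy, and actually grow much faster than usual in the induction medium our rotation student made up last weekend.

Suspect the new induction medium, most likely glucose in place of galactose or alongside it. Glucose represses the GAL promoter and supports faster growth, which explains both observations. Braking and pipetting won't strip Als5p, which is covalently anchored to the wall, and the blank blot also suggests it isn't being made.

1. Test unused medium with a glucose strip and ask the student which bottles they used. Premixed YPD or SD base already contains dextrose, an easy thing to miss.

2. Check the selection too. Rich medium or the wrong dropout can speed growth and allow plasmid loss, though that rarely removes all signal so quickly.

3. Remake the medium with sugar-free base, the correct dropout and 2% filter-sterilized galactose. Pregrow a fresh colony in selective 2% raffinose, or wash a glucose preculture twice.

4. Split those cells between the suspect and remade media, induce for your usual time, and spin both in the new centrifuge. Staining and binding returning only in the remade medium settles it.

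If both stay negative, try another galactose lot and restreak from frozen stock, with a known positive sample to check the antibody.

Once expression returns, check that the centrifuge matches your old setting in g rather than rpm. Tighter pellets need more pipetting, which can activate Als5p and raise baseline binding. Even one spin with gentle resuspension can do that, so if you need an unactivated baseline, induce in buffered medium and assay the culture directly.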